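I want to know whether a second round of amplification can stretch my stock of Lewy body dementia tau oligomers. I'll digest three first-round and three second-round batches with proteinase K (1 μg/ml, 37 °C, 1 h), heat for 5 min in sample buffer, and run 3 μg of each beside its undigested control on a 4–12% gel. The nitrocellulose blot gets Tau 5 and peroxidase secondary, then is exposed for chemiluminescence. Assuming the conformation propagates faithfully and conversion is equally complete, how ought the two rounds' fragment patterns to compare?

Let's start with what sets the bands. Proteinase K cuts where tau is accessible, so the same fold, with the same fraction converted and the same enzyme-to-protein ratio, should yield the same fragments. The original brain material is more dilute in round two, but at ordinary seeding ratios it contributes little to either lane.

Now suppose we got the wrong answer while every undigested control looked fine. Those controls show loading and antibody recognition, but not whether the exposure suited the fragments. Could we have lost faint bands or merged strong ones? To invent a difference, exposure would have to treat the rounds unequally. With equal loads and all twelve lanes on one membrane, identical patterns will be affected alike. We might overlook a minor band, but a substantial shift should show on any unsaturated image.

We could also work backwards from a false match. Tau 5 recognizes the proline-rich region, outside the repeat core, so we see only fragments that retain that epitope. A change confined to the core could escape us, and complete removal of the epitope would leave uninformative blank lanes. Blank lanes would be obvious, though, and would simply call for a gentler digest. A hidden change in fold limits how much a match proves, but it cannot make faithfully copied material look different.

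So under your assumptions, we expect the two rounds to show the same fragment sizes, similar relative band intensities and a similar resistant fraction compared with their undigested controls. Differences between rounds should be no greater than those among the three batches within a round. A matching pattern of surviving fragments would support using the second round to stretch your stock.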